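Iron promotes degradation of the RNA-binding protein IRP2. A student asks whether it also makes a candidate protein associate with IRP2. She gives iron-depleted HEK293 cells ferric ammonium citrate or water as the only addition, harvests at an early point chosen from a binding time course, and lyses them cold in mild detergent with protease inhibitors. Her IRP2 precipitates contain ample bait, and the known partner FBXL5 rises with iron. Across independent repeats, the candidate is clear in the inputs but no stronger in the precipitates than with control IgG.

**Question 1. Begin by checking what the living cells received. Does anything there undermine the negative result?**

No. A negative needs retesting when it comes only from cells treated with a proteasome inhibitor, such as MG-132, to protect the bait. That treatment can weaken a real interaction while improving recovery of the bait and another partner, although the evidence for this is narrow. These cells received only iron or water. The protease inhibitors were added at lysis and could not have affected events in the living cells. She can read her blots in the ordinary way, with no extra treatment arms.

**Question 2. How should she analyse the blots?**

First, she should choose unsaturated exposures and confirm that the candidate is present in the inputs from both conditions. Second, she should check that IRP2 is recovered by its antibody and not by control IgG. Third, she should measure the bait and partner bands, subtracting the corresponding IgG background. Fourth, she should calculate the following for each partner in each condition:

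Relative binding = (partner signal − background) / precipitated IRP2 signal.

This division allows for any IRP2 lost during iron treatment. Finally, she should compare iron with water within each repeat and check that the repeats agree. A rise in the FBXL5 ratio shows that the stimulus worked and that her procedure can recover an induced complex. A candidate signal that stays at background is a negative.

**Question 3. What should she conclude and do next?**

She should report that the candidate did not detectably co-precipitate with IRP2, with or without iron, at the time tested. She should show the inputs, IgG lanes and FBXL5 control, and state the lysis conditions. As with any co-immunoprecipitation, a very weak or fleeting contact could escape detection. With that usual limit, she can set this candidate aside and move to the next.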